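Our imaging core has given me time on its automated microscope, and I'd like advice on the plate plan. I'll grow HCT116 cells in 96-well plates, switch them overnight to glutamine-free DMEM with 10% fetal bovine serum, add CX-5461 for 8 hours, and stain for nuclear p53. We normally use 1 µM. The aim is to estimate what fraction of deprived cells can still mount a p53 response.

Most people would use the familiar 1 µM and count dim nuclei as unable to respond. That would misclassify capable cells. Without glutamine, this dose fails even to reduce pre-rRNA in HCT116, and p53 remains at baseline despite ongoing uL5/uL18 production. Giving 10 µM recovers both effects.

Lay out vehicle, 1 µM and 10 µM wells, with sister wells for pre-rRNA RT-qPCR. Set your staining threshold and RNA baseline from glutamine-free vehicle wells. If 1 µM shifts neither measurement, take your responding fraction from the 10 µM wells.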